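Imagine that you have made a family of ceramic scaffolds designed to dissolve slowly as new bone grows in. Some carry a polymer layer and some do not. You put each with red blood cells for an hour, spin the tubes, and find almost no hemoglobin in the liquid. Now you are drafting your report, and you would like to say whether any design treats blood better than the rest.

Ask yourselves what those ceramics were doing when you stopped the clock. They were still reacting. Leave them until tomorrow, and one might burst a third of the cells while its neighbor bursts hardly any. So far, you have shown only that lysis was undetectable at one hour.

Here is the decision that matters: you test at one hour and again at twenty-four. Set out two racks, with three tubes per material in each, preferably repeated across donors. If you care when damage begins, add racks for three and eight hours.

Give every sample the same mass, volume and buffer. You might begin with 90 milligrams in 0.9 milliliters of one percent washed red cells in sterile phosphate-buffered saline, although that recipe has not been validated.

Each rack also gets cells in saline, cells lysed in water, and scaffolds in buffer without cells. Why duplicate all that? Because a night in the incubator wears out cells and loosens particles, and your controls must go through that same night.

Hold everything at 37 degrees Celsius. When a rack is due, spin down the cells, draw off the liquid and spin it again. Read at 541 nanometers, subtract the reading at 700, and subtract the corresponding cell-free blank. Now divide sample minus saline by water minus saline, all from that rack, and multiply by a hundred. That is your percent hemolysis.

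Before you believe it, look at the overnight saline. If it has lysed noticeably, get fresher cells. If every material destroyed nearly everything, lower the loading or stop partway. Take the supernatant pH. And soak scaffolds in dilute lysate for a day, because vanishing hemoglobin can pass for protection.

Show both times, and compare designs on the later one. Under two percent conventionally passes and over five fails, but those lines were drawn for brief tests. Keep in mind that the evidence here is sparse, the mechanism is unsettled, and a closed tube probably overstates what a patient would experience. Your second rack tells you whether your own material needs a closer look.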